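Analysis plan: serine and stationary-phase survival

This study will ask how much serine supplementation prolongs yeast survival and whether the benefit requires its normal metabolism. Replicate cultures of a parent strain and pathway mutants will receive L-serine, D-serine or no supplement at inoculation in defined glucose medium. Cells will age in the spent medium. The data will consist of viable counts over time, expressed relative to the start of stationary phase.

An isomer that cannot serve as the nutrient can still prolong survival, depending on dose. We therefore will not use D-serine as the sole baseline, which could understate the benefit.

Both isomers will be tested at 5, 10, 20 and 30 mM. At each dose, the primary analysis will report differences in mean lifespan, with confidence intervals, for L versus untreated (total benefit), D versus untreated (control activity) and L versus D (stereospecific advantage). We anticipate L > D ≈ untreated at 5 mM and L > D > untreated from 10 mM. Because support comes from only one strain and medium, we will determine the threshold afresh.

Growth rescue of a biosynthesis mutant, medium pH, acetic acid and an osmolarity-matched control will be assessed separately. Negative findings in these assays will not override a survival difference.

Mutants will be evaluated first where only L is effective, then at higher doses, which can conceal dependence. Each will have its own untreated reference and a glucose-restricted culture to confirm that it can still respond.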